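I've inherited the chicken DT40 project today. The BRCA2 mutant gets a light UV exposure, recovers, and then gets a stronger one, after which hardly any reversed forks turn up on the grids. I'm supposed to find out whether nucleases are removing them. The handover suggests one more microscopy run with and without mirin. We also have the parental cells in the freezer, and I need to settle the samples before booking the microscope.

I should count reversal without mirin in parental and mutant cells, with and without the first exposure, and measure degradation on matching fibers. The parental cells protect reversed forks, so a decline there would point to fewer forming. Rescue by mirin wouldn't tell me that, since it also suppresses detectable gaps and might push repriming forks into reversal. This is unproven, so I'll score gaps too. Mirin-sensitive tract shortening would support degradation. Intact tracts, more gaps and a parental decline would support scarce formation, though I could still miss short resection.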